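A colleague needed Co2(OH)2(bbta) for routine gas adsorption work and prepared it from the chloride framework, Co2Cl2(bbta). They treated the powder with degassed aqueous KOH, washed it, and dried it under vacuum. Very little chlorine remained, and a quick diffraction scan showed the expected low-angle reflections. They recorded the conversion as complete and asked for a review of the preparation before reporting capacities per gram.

These checks show that chloride left and that some framework survived, but they do not establish bulk purity. Although KOH has precedent, it can yield significant Co(OH)2 as well. The likely cause is concentrated hydroxide taking cobalt from the linker, which degassing cannot stop. If a tenth of the powder is nonporous, expect capacity to be about a tenth too low.

The most useful change is to use a large excess of weak base. Aqueous ammonia at 1 M holds hydroxide near 4 mM and supplies more as it is consumed. Repeat the preparation as follows.

1. Take a reference powder pattern of the desolvated chloride framework.
2. Add 100 mL of 1 M aqueous ammonia per 100 mg and leave for 24 hours at room temperature. No inert atmosphere is specified for this stage.
3. Filter and carry out two more identical soaks, using fresh solution to carry chloride away.
4. Leave the solid in room-temperature water for three days, with a change each day. Extend this if the water is still basic.
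5. Collect the powder, which should be yellow-orange, and rinse it with methanol.
6. Heat under vacuum at 160 °C for 12 hours, and keep it under nitrogen afterward.
7. Confirm exchange by chlorine analysis. An appreciable residue calls for another ammonia soak.
8. Assess purity separately. Search for Co(OH)2 near 19°, 32.5° and 38° 2θ with Cu Kα radiation. Cobalt fluorescence can obscure weak peaks and amorphous matter will escape detection, so also compare the composition with the calculated 23.25% C, 1.30% H and 27.11% N.
9. Look for a BET area around 1470 m²/g and one O–H stretch near 3648 cm⁻¹.

Evidence against KOH is limited, results elsewhere are mixed, and the ammonia conditions may not be optimal. Run the same checks on the original batch before deciding whether to discard it.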